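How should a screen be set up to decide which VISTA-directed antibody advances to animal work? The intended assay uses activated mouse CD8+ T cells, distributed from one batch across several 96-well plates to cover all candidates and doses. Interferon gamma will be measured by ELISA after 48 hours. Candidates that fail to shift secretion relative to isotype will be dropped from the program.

An on-target shift in secretion arises when an antibody engages VISTA on the cells, so each reading reflects both the candidate and the available protein. Spreading one batch over many wells can remove that protein. These cells lose surface VISTA within a day when diluted under about 3 × 10⁶/mL in 96-well plates, although dense wells preserve it for at least three days. Good candidates could then be discarded.

**Prevention.** Activate enough cells to fill every well at 3 × 10⁶ live cells/mL, budgeting 6 × 10⁵ per 200 µL as a starting point. If cells are scarce, screen fewer candidates per run.

**Handling.** Plate with some of the original medium, monitor viability, and replace medium only partially. Conditioning or low oxygen may underlie the density effect, so repeat the stain a day after washes or feeds.

**Verification.** Check live cells for VISTA against an isotype or knockout control before dosing, and check untreated wells at harvest.

**Decision.** If staining is absent, review the stain, activation and previous dilutions, then rerun. Drop an inactive candidate only when the cells remained VISTA-positive through the assay.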